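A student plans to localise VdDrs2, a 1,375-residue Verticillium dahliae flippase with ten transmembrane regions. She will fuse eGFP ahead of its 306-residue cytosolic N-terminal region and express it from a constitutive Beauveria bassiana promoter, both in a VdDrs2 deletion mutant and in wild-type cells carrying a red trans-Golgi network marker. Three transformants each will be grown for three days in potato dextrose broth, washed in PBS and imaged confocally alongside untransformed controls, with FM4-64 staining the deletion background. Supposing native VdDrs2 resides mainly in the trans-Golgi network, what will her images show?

Let's draw the protein first, with ten membrane spans, the catalytic loops in the cytosol and a long cytosolic N-terminal region carrying eGFP at its far end. Could the tag upset folding or sorting? Flippases of this family have no cleaved signal peptide for it to mask, and insertion is directed by the membrane spans. We have 306 residues between eGFP and the first span, so interference with the core or its Cdc50 partner is unlikely. The fluorophore also stays in the cytosol, away from the acidic lumen. To change the picture, the tag would have to misdirect most of the protein, and we have no particular reason to expect that. Rescue of the deletion phenotype gives her a direct check on function.

Next we can ask about the constitutive promoter. If expression greatly outruns the supply of Cdc50, excess flippase could remain in the ER, while saturated sorting could send some to the surface or vacuole. That might add background in a particularly bright transformant, but constitutive expression alone doesn't imply enough excess to hide the normal pattern. Comparing her three transformants should show whether any such signal tracks brightness.

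So we expect green puncta scattered through the cytoplasm of hyphae and conidia, since fungal Golgi compartments are dispersed. In the marker strain, most should overlap the red trans-Golgi network puncta, with some mismatch as compartments move and mature. The deletion background should show similar spots. FM4-64 will first outline the plasma membrane, then overlap some green puncta as it passes through endosomal and trans-Golgi compartments, and eventually label vacuolar membranes. Untransformed cells should show only weak autofluorescence. Her images should therefore reflect the native, mainly trans-Golgi location.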